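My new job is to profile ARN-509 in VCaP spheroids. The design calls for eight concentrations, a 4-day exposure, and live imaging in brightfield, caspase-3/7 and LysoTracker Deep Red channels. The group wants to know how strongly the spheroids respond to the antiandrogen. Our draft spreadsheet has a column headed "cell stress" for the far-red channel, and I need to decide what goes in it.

That heading would have me looking for an increase, as people usually do with LysoTrackers. But in VCaP at four days, total Deep Red declines with dose, and for ARN-509 I can expect its EC50 to be within twofold of the ATP value. Reading dimmer wells as less stressed would get the response backwards.

I need the summed intensity of each spheroid, then, with the mean saved separately. I'll add 20 nM dye after treatment and allow about 8 hours before imaging.

Would a decline mean the cells are dying? It might only mean smaller spheroids, so I'll keep area, roundness and caspase beside it. I also expect a bright rim. Whether that reflects metabolic activity is unsettled, so I won't describe it that way.

Before committing the remaining plates, I'll take one full dose series through the four days, image it, and lyse those wells for ATP. If fluorescence per unit ATP moves with concentration, I'll pick another viability assay and check for senescence or lysosomal effects. If they fall together, I'll rename the column "viability proxy" and enter total signal relative to vehicle.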